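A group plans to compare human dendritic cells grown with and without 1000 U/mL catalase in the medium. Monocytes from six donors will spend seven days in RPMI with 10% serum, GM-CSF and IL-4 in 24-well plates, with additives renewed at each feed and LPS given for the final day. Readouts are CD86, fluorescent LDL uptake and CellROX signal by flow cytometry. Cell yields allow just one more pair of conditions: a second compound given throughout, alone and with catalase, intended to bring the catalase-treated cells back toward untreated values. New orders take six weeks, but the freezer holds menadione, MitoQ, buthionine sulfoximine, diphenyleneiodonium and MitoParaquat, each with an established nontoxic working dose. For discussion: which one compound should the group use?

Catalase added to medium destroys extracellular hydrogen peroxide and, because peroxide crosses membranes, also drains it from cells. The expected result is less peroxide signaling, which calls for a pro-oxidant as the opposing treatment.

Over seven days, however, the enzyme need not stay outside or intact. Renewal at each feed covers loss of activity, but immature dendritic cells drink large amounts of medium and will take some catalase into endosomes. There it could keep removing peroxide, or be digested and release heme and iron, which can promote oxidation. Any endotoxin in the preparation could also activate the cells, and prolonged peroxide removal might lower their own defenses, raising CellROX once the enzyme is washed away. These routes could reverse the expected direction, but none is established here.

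Is a fall in intracellular oxidants any better established? It assumes that the cells make and clear oxidants on day seven just as untreated cells do, which is also untested. Mechanism alone therefore cannot choose between a pro-oxidant and an antioxidant.

The answer comes only from experiment, and the evidence so far is limited. Dendritic cells grown for a week with this much catalase become brighter with CellROX even while peroxide in the medium falls. They express less CD86 and take up more LDL, and suppressing intracellular oxidants counteracts both changes. The cells appear to increase their own production, though that explanation is unproven and the pattern may not extend to brief exposures or other cell types.

That rules out menadione, MitoParaquat and buthionine sulfoximine, which would add to the excess. Of the remaining two, diphenyleneiodonium inhibits many flavoenzymes and would cloud interpretation.

The group should use MitoQ at its established nontoxic dose for all seven days, alone and with catalase. The catalase stock should first be tested for endotoxin, which costs no cells. Running one donor ahead with all four conditions will show whether catalase raises CellROX and MitoQ lowers it before the other five are committed.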